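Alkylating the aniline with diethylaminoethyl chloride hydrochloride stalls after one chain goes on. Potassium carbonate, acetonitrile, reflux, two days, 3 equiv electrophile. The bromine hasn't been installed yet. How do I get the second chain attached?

I'd switch to acylation and reduction. The secondary aniline is hindered, so your electrophile's aziridinium ion probably dimerises or attacks the side chain first.

Treat the monoalkylated aniline with chloroacetyl chloride (1.2 equiv) in DCM/aqueous bicarbonate at 0 °C. Promptly add the crude to diethylamine (5 to 10 equiv) in acetonitrile and warm to 50 °C, since the chloroamide can cyclise on standing. Reduce with borane-THF (5 equiv, reflux), quench carefully, and reflux in methanol with ethylenediamine to break the amine boranes. Do this before brominating.

For one more direct attempt, resubmit isolated material in DMF at 90 to 100 °C with KI (1 equiv) and DIPEA (6 equiv), adding 3 equiv of electrophile in portions. Handle it as a blistering agent, and move on if conversion stalls overnight.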